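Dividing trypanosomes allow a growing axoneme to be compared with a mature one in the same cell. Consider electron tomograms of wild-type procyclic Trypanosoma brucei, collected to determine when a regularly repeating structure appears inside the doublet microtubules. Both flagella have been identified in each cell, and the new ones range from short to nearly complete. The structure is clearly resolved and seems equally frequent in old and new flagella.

Compare the number of structures per unit length within each cell. Choose corresponding doublets and regions of similar image quality, count the structures, and divide by the length of doublet examined. Then divide the value for the new, posterior flagellum by that for the old one. Plot these ratios against new flagellum length, treating each cell as one observation. Values near one, even in short flagella, indicate installation during assembly. A structure added later would instead be scarce or missing in young flagella.

An even distribution needs further confirmation when it is observed through an endogenous C-terminal fusion. Such tagging can conceal a late protein's enrichment in the mature flagellum, perhaps by exchanging its 3′ untranslated region or changing its contacts with other proteins. These tomograms, however, show wild-type cells, whose proteins and regulatory sequences are untouched. There is no construct to control for, and tagged lines are unnecessary.

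If the counts bear out the visual impression, report that the structure is built into the axoneme as it grows.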